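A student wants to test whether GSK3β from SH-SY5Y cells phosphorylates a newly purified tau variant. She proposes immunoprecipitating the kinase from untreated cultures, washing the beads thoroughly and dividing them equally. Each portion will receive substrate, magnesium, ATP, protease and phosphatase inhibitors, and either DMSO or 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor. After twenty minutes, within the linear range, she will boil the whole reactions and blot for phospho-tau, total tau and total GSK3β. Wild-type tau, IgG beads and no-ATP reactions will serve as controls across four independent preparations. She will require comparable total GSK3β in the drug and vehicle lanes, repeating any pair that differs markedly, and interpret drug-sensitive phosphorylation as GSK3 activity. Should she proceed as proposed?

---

I want to know what separates the drug tube from the vehicle tube apart from kinase inhibition. Both come from one immunoprecipitate of untreated cells, so the compound has no opportunity to change GSK3β expression, turnover or capture. The solvent is matched, and the substrate is the same.

Her rule about repeating unequal pairs gives me pause, because it would be biased if the drug itself changed the total GSK3β signal. An inhibitor can stabilise a kinase or alter its retention on beads. But she boils the whole reaction, so anything released still reaches the gel, and twenty minutes with protease inhibitors leaves little room for differential degradation. Altered autophosphorylation should hardly affect an ordinary total antibody on a denaturing blot. A marked mismatch would therefore point to bead pipetting or transfer, which is a fair reason to repeat.

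Could another kinase on the beads account for the signal? It would have to survive thorough washing, be absent from the IgG beads and respond to CHIR99021. I know this compound to be quite selective, although 10 µM is generous, so that combination seems unlikely. It also inhibits GSK3α, but the immunoprecipitation supplies the isoform preference, and she only interprets the result as GSK3 activity. Competition from ATP should not defeat such a potent inhibitor at usual assay concentrations.

Antibody heavy chain runs near GSK3β and some tau isoforms, so it could clutter the blot. It is equal across each pair, though, and the IgG and no-ATP lanes would expose it. The no-ATP reaction also reveals any phosphate already on the tau.

Finally, many GSK3 sites need priming, and a variant might alter an antibody epitope. Either could give a blank result, but neither would produce ATP-dependent, drug-sensitive signal. Wild-type tau will show whether the assay works, and a negative for the variant would apply only to the sites probed under these conditions.

I cannot find a plausible route to a false conclusion that she has left open. I am confident she should proceed as proposed.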